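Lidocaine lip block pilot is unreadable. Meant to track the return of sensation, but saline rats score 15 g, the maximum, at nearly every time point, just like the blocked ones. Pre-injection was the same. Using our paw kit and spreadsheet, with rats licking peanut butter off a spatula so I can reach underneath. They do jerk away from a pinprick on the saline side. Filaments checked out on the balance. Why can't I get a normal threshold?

Most likely your paw cutoff of 15 g is too low for a rat busy eating, whose normal threshold here can be roughly 15 to 30 g. The ceiling was there before injection and pinprick works on the saline side, so this points to the assay. A rat can feel a filament perfectly well and keep licking.

1. Change the range and spreadsheet. Paw templates commonly assign 15 g when the rat never responds, so those scores mean only that you didn't find a threshold. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, starting at 8 g, then update the filament values, mean log step (0.20) and cutoff. Record no response as 40 g and flag it. Stop if a filament pushes the lip or head aside before bending, since heavier ones won't give a meaningful reading.

2. Keep the food for now, holding the reward and hunger constant. It exposes the chin and stops rats investigating the filament. If licking moves the target or coats the lip, train them to rear and eat a sweet biscuit continuously from your fingers, which takes about 12 days.

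3. Check contact and scoring. From underneath, filaments easily skid on fur or miss the lip. Apply perpendicularly to a fixed spot clear of the midline, and count a flinch, fast head withdrawal or face swipe.

Peanut butter may need a different range from biscuit, so first test four uninjected rats, filming from the side. If they respond between 15 and 40 g, you have your answer. If they still hit the ceiling, train them for several days to accept a loose towel hold and test without food, rewarding after each series. Get three stable baselines comfortably below the cutoff before injecting again.

For tracking recovery, I'd be quite happy to make pinprick the main endpoint, since it already works and up-down is slow for a short lidocaine block. Give three light pricks per side without breaking the skin, before injection and every five to ten minutes afterwards, blinded to treatment. Define recovery as at least two responses out of three at two consecutive time points, and confirm that the blocked side actually loses its response first.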